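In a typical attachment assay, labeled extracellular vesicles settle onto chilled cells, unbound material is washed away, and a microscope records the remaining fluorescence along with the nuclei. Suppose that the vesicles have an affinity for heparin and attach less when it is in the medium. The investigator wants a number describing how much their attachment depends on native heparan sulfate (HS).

Fluorescence per cell can be modeled as F = kB, where B is the number of vesicles bound per cell and k combines labeling and detector sensitivity.

HS could increase B by supplying sites, or decrease it, perhaps through repulsion or masking. Heparin, being more sulfated and less selective, can inhibit in either case. We must therefore remove HS and take a treated/mock ratio, in which k cancels.

That cancellation fails at saturation. In fibroblasts, removal from either surface can multiply binding by roughly 2 to 2.5, so settings optimized on controls may flatten the effect. The procedure follows from these constraints.

1. Above all, fix gain using a digested pilot, aiming for linearity across 0.1 to 5 times control.
2. Expose cells to heparinases I and III, initially at 1.2 and 0.6 milliunits/mL, for one hour at 37°C. Include mock and chondroitinase ABC conditions. Adjust doses until immunostaining shows removal, and confirm that a known HS-dependent ligand loses binding.
3. Separately, treat labeled vesicles with half those concentrations overnight at room temperature. Repurify treated and mock vesicles by size exclusion, verify HS loss by ELISA, and match counts. Size and brightness must be unchanged for a fair ratio.
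4. Apply about 5 × 10^10 vesicles/mL for one hour at 4°C, then wash, fix, and image.
5. Obtain F as integrated fluorescence divided by nucleus count, using one threshold per experiment.
6. Because effects multiply, compute d = ln(F_treated/F_mock) for each independent pair. Report exp(mean(d)), and t-test d against zero.

A fall supports an attachment role, whereas a rise supports a barrier. After a rise, screen immobilized matrix proteins, such as collagen I and fibronectin, and then remove candidates from cells.

The barrier evidence is narrow and other laboratories' findings are mixed, so repeat this for every source and recipient. Cold binding does not measure uptake.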